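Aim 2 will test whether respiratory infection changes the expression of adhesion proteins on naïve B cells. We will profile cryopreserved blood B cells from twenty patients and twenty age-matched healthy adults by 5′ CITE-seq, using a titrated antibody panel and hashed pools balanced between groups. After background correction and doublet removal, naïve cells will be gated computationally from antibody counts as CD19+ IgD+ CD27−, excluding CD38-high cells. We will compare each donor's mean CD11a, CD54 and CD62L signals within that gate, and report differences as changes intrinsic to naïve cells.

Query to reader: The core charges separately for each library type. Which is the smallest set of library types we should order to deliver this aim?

The gate and all three readouts come from antibody counts, and donor identity comes from hashtags. With compatible 5′ reagents these share one library, which is enough to calculate the proposed means. The remaining requirement is that a difference in those means be attributable to naïve cells themselves.

Batch effects could shift the means, but balanced pools address them. Ambient antibody and doublets are handled by titration, correction and filtering. Cryopreservation can lower CD62L, although both groups undergo it, so it should not create a difference given comparable handling.

A change in the gate's composition is not excluded. IgD+ CD27− cells include some CD27-negative memory cells and CD11c-positive atypical or activated cells, and removing CD38-high cells eliminates neither, although results differ between labs on how many memory cells this gate admits. These populations can expand during infection and differ in adhesion proteins. For illustration, a subset with fivefold higher CD11a that rises from 2% to 10% of the gate raises the mean by about 30%, without any cell changing its expression.

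Separating these explanations requires evidence of identity independent of the three outcomes. Gene expression identifies the atypical programme, including in cells with unmutated receptors, but cannot reliably distinguish a naïve cell responding to inflammation from a similar-looking memory cell. Receptor sequences supply that evidence through somatic mutation and clonal expansion, but alone would pass unmutated atypical cells. Each library therefore covers a gap left by the other.

Order three library types: surface protein with hashtags included, 5′ gene expression, and BCR V(D)J. Within the antibody gate, base the intrinsic claim on unmutated, unexpanded cells lacking memory or atypical profiles. Contamination of the gate is a risk rather than an established fact in these patients, but it is plausible enough that antibody counts alone would not support the claim.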